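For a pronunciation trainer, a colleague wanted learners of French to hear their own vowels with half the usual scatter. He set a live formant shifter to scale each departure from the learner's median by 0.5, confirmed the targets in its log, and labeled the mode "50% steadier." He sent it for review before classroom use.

That label needs support from the output audio. Tracking and filtering errors can dominate such small deviations, so even gain 0 may leave about half, and 0.5 probably removes too little. Systems may differ, so he should pilot gain 0 and remeasure microphone and headphone formants with an independent offline tracker. Using matching windows, he should compute each token's F1–F2 distance in cents from its baseline median, then divide mean heard distance by mean produced distance for each learner. He should raise the gain only if that ratio is clearly below 0.5.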